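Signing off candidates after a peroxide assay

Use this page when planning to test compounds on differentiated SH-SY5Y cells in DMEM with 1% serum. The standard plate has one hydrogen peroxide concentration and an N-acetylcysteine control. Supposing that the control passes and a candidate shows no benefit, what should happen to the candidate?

The detail that matters is that the negative would come from DMEM alone. In these cells, carnosic acid also scores negative there, while protecting in Neurobasal/B27. N-acetylcysteine protects in both and cannot flag the difference.

1. Move parallel cultures into DMEM with 1% serum and serum-free Neurobasal-A with 0.4% antioxidant-free B27 one day early, so each candidate meets both conditions.
2. Use several peroxide concentrations around 500 µM for 24 hours, because a single dose causes about double the viability loss in Neurobasal.
3. Co-treat with vehicle, candidate, 1 mM N-acetylcysteine or 5 µM carnosic acid. The last shows whether an easily missed protectant is detectable.
4. Put vehicle-only, compound-only and cell-free wells in both media to establish baseline, toxicity and interference.
5. Read WST-1 and lactate dehydrogenase release, since viability and membrane damage can disagree.
6. Calculate each medium's protection as 100 × (co-treated − peroxide-only) / (vehicle-only − peroxide-only). Compare at matched injury with confidence intervals, because mild injury could itself explain a miss.
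7. Retain candidates that protect in either medium.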